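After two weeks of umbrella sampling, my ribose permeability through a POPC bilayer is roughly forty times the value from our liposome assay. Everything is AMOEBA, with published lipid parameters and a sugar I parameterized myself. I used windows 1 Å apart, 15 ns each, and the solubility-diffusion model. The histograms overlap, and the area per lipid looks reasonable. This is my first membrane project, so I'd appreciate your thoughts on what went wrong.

Possibly very little went wrong: fortyfold corresponds to about 2.2 kcal/mol in barrier height, a common error for polar solutes. I would check these in order:

1. Sampling is the main suspect, since overlap doesn't establish convergence. Compare profiles from each half of your runs. If they differ by over 0.5 kcal/mol, extend the central windows to 50 to 100 ns.

2. Your ribose may be too lipophilic. AMOEBA workflows often scale hydroxyl oxygen quadrupoles to 0.6 or 0.7, which weakens glucose's hydration and might lower your barrier. The best setting for ribose is uncertain, so check its octanol-water partitioning against experiment with both scaled and full quadrupoles, and refit to multiple conformers if necessary.

3. Local diffusion may be overestimated, usually only severalfold. Use position autocorrelations from each window.

4. The comparison may be mismatched. Check temperature, lipid composition and ring form, since aqueous ribose is mostly pyranose.

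If the gap persists, compare permeabilities relative to a reference solute such as glycerol.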